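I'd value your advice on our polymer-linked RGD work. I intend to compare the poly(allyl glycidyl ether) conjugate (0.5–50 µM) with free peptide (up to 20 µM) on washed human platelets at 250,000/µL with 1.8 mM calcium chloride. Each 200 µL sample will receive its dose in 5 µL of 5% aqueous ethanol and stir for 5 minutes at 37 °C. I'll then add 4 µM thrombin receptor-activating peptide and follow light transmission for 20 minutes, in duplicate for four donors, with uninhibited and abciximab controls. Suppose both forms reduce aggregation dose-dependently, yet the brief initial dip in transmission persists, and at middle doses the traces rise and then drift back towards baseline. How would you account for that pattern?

Let's draw the trace in two parts. The early dip is associated with shape change: the agonist activates PAR1, the discs become spiny spheres, and transmission briefly falls. The subsequent rise requires activated integrin αIIbβ3 to bind fibrinogen and bridge neighbouring platelets. In our washed preparation, that fibrinogen comes mainly from the platelets' own granules. RGD competes for the integrin, so we expect it to reduce the rise and spare the dip.

Before accepting that, we should ask whether ethanol could be doing the inhibiting. We put 5 µL of 5% into about 205 µL, giving 0.12%, or roughly 20 mM. Substantial inhibition of this response would generally need several times more. Every dose also carries the same amount, so ethanol cannot create the dose dependence, and giving the uninhibited control the same vehicle accounts for any small offset. The preserved shape change argues against gross damage from either solvent or polymer.

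Now we draw a middle dose. Enough integrins remain free for aggregates to start forming, but each contact has fewer bridges. Fewer bridges also mean weaker outside-in signalling and less of the reinforcement that normally makes aggregation irreversible. As the initial PAR1 signal fades, integrins relax, RGD competes for vacated sites, and stirring pulls the loose aggregates apart. Transmission therefore drifts back down.

We can read the pattern as ordinary competitive αIIbβ3 antagonism by both forms: platelets still activate, but aggregation is unstable at partial blockade and largely prevented at higher occupancy. Abciximab should likewise leave the dip while suppressing the rise. To compare the two forms, we should report both peak and 20-minute aggregation, since reversal will make the later measure give a lower IC50, and state whether conjugate concentration refers to polymer chains or RGD units.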